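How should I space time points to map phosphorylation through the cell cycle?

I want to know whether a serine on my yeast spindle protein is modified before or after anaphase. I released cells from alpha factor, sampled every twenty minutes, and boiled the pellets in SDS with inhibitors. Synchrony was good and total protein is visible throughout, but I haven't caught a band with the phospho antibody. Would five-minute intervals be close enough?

Most people would sample more densely and perhaps immunoprecipitate each sample. Neither helps if the signal disappears during lysis. Boiling yeast in SDS can leave a protein easy to detect yet invisible to its phospho antibody, and inhibitors do not guarantee protection.

Settle that with one more release. Pool samples spanning the cycle into two identical tubes, keeping the pellets snap-frozen until lysis. Process one your usual way. Disrupt the other with 0.5 mm glass beads in chilled 1% Triton buffer containing 50 mM NaF, 5 mM EDTA, and protease inhibitors, then add sample buffer without heating. Put about 50 µg of each on one gel and compare phospho signal relative to total.

If only the beads yield a band, verify it with phosphatase treatment and a viable site mutant. Then repeat your twenty-minute series that way and add points around the rise. Two blanks remain inconclusive, especially as pooling dilutes a brief peak. Support for this effect is narrow, so keep boiling if it does equally well.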